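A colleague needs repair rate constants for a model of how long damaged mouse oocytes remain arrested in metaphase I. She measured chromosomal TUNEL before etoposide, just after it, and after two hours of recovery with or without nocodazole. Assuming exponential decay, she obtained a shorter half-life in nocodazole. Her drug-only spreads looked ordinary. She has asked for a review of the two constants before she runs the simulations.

TUNEL intensities arise when an enzyme labels the DNA ends it can reach, so a decay constant absorbs both the joining of ends and any loss of access to them. Damaged bivalents recovering without microtubules become disorganised, and their signal can sink below that of repairing controls while substantial damage remains. Her shorter half-life therefore probably reflects under-detection, and the model could rank the conditions backwards. Ordinary drug-only spreads offer no protection, because the disorganisation takes damage and spindle loss together.

She should withhold the nocodazole constant. Poor enzyme access is an inferred explanation, and there is no established factor for rescaling the values. She can obtain usable inputs in this way.

1. She should repeat the undamaged, freshly damaged and recovered groups, each with and without nocodazole, setting oocytes aside for comets.
2. She should score the proportions of cruciform bivalents and normal SMC3 and SMC4 axes before comparing brightness. TUNEL remains useful where structure is preserved.
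3. She should measure damage by comet assay, since lysis removes the access problem. Alkaline comets also detect single-strand lesions, so a model of double-strand breaks needs neutral comets too.
4. For each assay and replicate, she should calculate f = (recovered − undamaged)/(freshly damaged − undamaged). Faster repair is credible only if the comets agree.
5. She should derive k = −ln(f)/t from the comet fractions, with extra time points to test whether decay is exponential. The half-life is ln(2)/k. If f is indistinguishable from one, she should report no measurable decline.
6. She should check the chromosome-to-pole ratio of phosphorylated MDC1, whose damage-induced rise nocodazole impairs, and add taxol as a contrast with less structural disruption.

If new experiments must wait, she can inspect her existing spreads for disorganisation and leave the nocodazole rate unknown. TUNEL alone would not justify entering a slower rate either.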